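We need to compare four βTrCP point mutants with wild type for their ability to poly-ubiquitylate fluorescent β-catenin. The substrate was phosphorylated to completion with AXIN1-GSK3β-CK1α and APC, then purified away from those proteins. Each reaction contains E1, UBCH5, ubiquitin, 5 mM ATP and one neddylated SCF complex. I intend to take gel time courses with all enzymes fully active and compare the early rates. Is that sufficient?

Yes, ordinary time courses suit this question. Slowing GSK3 helps when you are measuring APC's boost to phosphorylation and the AXIN1-bound kinases would otherwise mask it. Your substrate arrives fully phosphorylated and free of kinases, so CHIR-99021 would have nothing to act on. Match ligase concentration and neddylation across samples, and include a tube without ligase. Plot the poly-ubiquitylated share of β-catenin signal against time, fit the early linear portion, and report each background-corrected slope relative to wild type across independent repeats.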